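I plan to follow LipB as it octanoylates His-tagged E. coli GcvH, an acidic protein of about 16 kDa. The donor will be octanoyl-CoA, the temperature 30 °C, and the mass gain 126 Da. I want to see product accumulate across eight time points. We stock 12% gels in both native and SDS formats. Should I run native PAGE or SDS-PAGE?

Your choice depends on whether mass tells you where this protein will run. For small acidic proteins it often doesn't, because they bind SDS poorly, and so a tiny addition cannot be assumed invisible. If you reasoned that a gain of under 1% must leave GcvH in place, you would pass over the better of your two gels.

Choose SDS-PAGE. Octanoylated GcvH forms a distinct band below the apo protein, for reasons that remain unproven, and at 12% the pair separates better with SDS than without. Quench each time point directly in SDS loading buffer, to 1× final, and keep it at −20 °C. Adjust load and run length until a mixture of apo protein and endpoint product gives two clean bands. Then run your series beside a no-enzyme control, and read the growing lower band as product.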